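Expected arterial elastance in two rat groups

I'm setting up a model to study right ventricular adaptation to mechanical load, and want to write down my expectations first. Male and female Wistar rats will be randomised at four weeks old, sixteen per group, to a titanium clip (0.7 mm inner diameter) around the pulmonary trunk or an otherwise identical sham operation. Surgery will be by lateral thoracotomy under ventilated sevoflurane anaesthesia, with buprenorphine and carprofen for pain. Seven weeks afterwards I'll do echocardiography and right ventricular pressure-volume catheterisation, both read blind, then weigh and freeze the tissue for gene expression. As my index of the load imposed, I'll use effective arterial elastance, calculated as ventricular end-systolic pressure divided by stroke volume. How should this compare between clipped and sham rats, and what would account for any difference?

Effective arterial elastance captures the total load opposing ejection, approximating outflow resistance divided by cardiac cycle length. A 0.7 mm clip adds a large resistance, which becomes more restrictive as the rat grows. Remodelling of small lung arteries could contribute only if it added comparable resistance, but those vessels lie downstream, shielded from the high pressure and receiving normal or reduced flow, so there is little to drive it.

Expect elastance to be markedly higher in clipped rats of both sexes, roughly severalfold above sham. End-systolic pressure will rise substantially, while stroke volume will be maintained at best and probably fall. The mechanical constriction accounts for the difference.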